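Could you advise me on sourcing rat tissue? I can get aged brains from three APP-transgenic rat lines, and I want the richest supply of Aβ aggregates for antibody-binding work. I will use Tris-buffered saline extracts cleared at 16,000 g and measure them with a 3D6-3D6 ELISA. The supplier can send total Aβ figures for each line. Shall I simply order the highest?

Rank the rats by your own extract before ordering in bulk. Among 18-month-old mice, tg-UppSwe has far less total Aβ than tg-ArcSwe or tg-Swe, yet leads in your assay after 16,000 g and trails after 100,000 g. Whether rats do likewise is not established, so check. Extract several brains per line with your buffer and spin, and assay dilution series against a wild-type blank. Count gaps within animal-to-animal scatter as ties. Then order the line that gives the most signal in the 16,000 g supernatant.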